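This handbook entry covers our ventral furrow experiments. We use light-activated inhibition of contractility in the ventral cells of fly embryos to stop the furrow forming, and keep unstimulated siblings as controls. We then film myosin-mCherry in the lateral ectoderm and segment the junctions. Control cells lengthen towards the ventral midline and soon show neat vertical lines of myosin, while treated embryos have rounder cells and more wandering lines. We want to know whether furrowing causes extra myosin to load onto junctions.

The control cells lengthen ventrally, which means their junctions are also being turned towards the dorsoventral axis. That alone can straighten myosin lines and raise any score tied to that axis. Test loading with a measure that ignores direction.

1. **Match reporter dosage and microscope settings.** The measure scales with brightness.
2. **Align movies at the start of extension.** Confirm this with an unaffected event, such as the first lateral ectoderm divisions, because staging errors mimic delays.
3. **Plot cell elongation and the orientations of cells and junctions through time.** Axis-based scores are suspect wherever the groups diverge.
4. **Fit I(θ) = m + a·cos2θ + b·sin2θ to each cell in each frame.** I is mean junction intensity and θ is the angle from the anteroposterior axis. The two terms capture enrichment in any direction.
5. **Take A = √(a² + b²) cell by cell, and only then average.** This step matters most. Pooling the coefficients first makes disordered tissue look weakly polarised.
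6. **Compare A and dA/dt, with mean junctional density alongside.** These address loading. Count embryos as replicates, because neighbouring cells are not independent.
7. **Calculate δ = ½·atan2(−b, −a), the tilt from dorsoventral.** Compare |δ| and plot A·cos2δ. A 30° tilt halves this projected score, so a gap that is missing from A indicates alignment.
8. **Shuffle intensities within each cell and refit.** Do this for both groups, because noise alone gives a positive A.
9. **Follow length and intensity changes on junctions parallel to the pull.** If stretch enriches myosin, their density should climb faster than in stage-matched, unstretched junctions. Equal density suggests that dilution is being offset.
10. **Quote confidence intervals.** Small mechanical effects can escape detection, and laboratories have reached differing conclusions, so check both strength and tilt for every new perturbation.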